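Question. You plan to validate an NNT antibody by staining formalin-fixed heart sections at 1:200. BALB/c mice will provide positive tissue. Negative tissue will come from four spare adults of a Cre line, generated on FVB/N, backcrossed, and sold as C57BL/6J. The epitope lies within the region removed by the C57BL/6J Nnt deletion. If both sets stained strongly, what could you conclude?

Model answer. The negative control is negative only by reputation. A line moved from one background to another may bring some original alleles along, and a control that unexpectedly contains the target makes a specific test look indiscriminate.

Here an intact Nnt allele from FVB/N would produce true staining, and a sound antibody could be rejected. This is only a possibility for the Cre line, but intact Nnt does occur in nominally C57BL/6J K18-hACE2 mice, probably by such a route.

The staining is therefore inconclusive until each control mouse has been genotyped, since a vendor's label cannot predict its protein. Test all four by PCR that distinguishes both alleles. Staining in deletion homozygotes would be nonspecific. Carriers are expected to stain, so replace them with verified deletion homozygotes and repeat the validation.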